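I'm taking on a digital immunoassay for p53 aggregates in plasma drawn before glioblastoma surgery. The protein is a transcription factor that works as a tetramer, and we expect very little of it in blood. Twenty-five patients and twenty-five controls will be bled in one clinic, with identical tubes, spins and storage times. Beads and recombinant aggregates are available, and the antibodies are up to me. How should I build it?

Unequal sample handling is what most colleagues would ask about, but both groups will be treated alike from needle to freezer.

The harder matter is that I must tell one kind of multimer from another. The standard trick for aggregates is to require the same binding site twice, which rules out monomers and nothing else. If a protein assembles as part of its normal life, those assemblies can be counted along with the pathological ones.

For me, that trick would mean DO-1 on the beads and DO-1 as detector. Controls read high with this pair, probably because p53 dimers and tetramers survive in plasma. My groups would overlap, and I'd be tempted to say that there was no marker to find. I need a second property to select on, and unfolding supplies one.

I'll pair DO-1 beads with biotinylated PAb240, which binds a site hidden in folded p53. It is known to discriminate much better in plasma, although it loses to DO-1 on recombinant aggregates, so those will be positive controls only. I'll start with 20 µL sonicated plasma in 80 µL diluent, capture for 30 minutes at 30°C, and apply detector at 0.3 µg/mL for ten minutes.

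Before committing the whole collection, I'll put both detectors through ten patients and ten controls. I'll keep the pair that pulls the groups apart and leaves the controls close to the blank, and accept the lower counts.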